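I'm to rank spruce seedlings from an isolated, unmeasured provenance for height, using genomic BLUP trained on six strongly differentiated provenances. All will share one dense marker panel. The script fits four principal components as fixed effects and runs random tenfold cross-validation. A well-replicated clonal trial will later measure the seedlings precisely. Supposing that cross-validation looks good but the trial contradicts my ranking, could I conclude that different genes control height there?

Noisy heights would be the usual suspect, but clonal replication should take care of that. What bothers me is that a correction estimated in some groups will be applied to a group outside them.

Unshrunk slopes can go badly astray beyond their data, especially along a direction in which those data hardly vary. Random folds wouldn't warn me, since every tested group also helps to fit the model. My isolated seedlings may spread along just such a component, so a poorly estimated slope could shuffle them. I would then credit biology with a failure of my script.

In one grass, fixed components occasionally cost a great deal of accuracy, probably for this reason, and a fixed population factor usually costs some. Other labs' results are mixed, so for spruce this is only a suspicion, but it blocks the conclusion.

I'll make the intercept my only fixed effect, build the relationship matrix over all seven provenances, and rank on predicted genetic values. To check, I'll omit each training provenance in turn and correlate predictions with heights within it, with and without the components. They go back in only if they gain consistently, judging by the worst provenance as well as the mean.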